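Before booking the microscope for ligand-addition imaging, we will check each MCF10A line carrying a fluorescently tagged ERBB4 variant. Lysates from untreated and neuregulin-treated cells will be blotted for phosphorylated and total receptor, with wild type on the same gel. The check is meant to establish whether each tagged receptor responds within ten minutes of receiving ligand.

The usual overnight starvation and short pulse can make activating variants resemble wild type, so classifying those variants takes eight days without EGF. Here the question is whether a receptor responds promptly, which the pulse measures directly.

1. Remove serum overnight to lower background signalling.
2. Give one dish neuregulin for ten minutes, leaving another untreated as the baseline.
3. Compare their phospho/total ERBB4 ratios, so that receptor amount is accounted for.
4. Clear every line with a reproducible rise for imaging, including those that respond just as wild type does.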